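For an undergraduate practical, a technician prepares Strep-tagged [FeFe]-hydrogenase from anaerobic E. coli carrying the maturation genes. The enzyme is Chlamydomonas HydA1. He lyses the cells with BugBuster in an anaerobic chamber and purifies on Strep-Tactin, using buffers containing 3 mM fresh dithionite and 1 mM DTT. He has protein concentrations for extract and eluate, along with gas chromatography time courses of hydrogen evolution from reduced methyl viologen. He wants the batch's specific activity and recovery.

The usual approach is to divide the hydrogen production rate by the protein added. Its flaw is that enzyme inactivated during extraction still counts as protein. This matters for multisubunit [FeFe]-hydrogenases, where detergent lysis can yield purifiable but almost inactive material. Although that warning rests on one enzyme, it makes sonication under argon, with DTT and, for flavoproteins, FMN, the default for such complexes.

Here the enzyme is HydA1, which has one subunit, carries no flavin and stays highly active after BugBuster lysis. It reportedly fades faster without fresh dithionite, but his buffers already supply that. He can keep his preparation and calculate as usual.

1. The detector responds to the hydrogen injected. Convert peak areas to micromoles using standards, then multiply by headspace volume divided by injection volume to obtain the amount in the vial's headspace.
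2. While reduced methyl viologen is plentiful, hydrogen accumulates steadily. Fit the early, linear points to obtain a slope in micromoles per minute.
3. Background adds to that slope. Subtract the slope of a vial without enzyme to obtain the net rate, v.
4. The rate should scale with the amount of enzyme. Confirm that halving the sample roughly halves v, and dilute further if it does not.
5. If the vial received m milligrams of protein, specific activity is v/m. Calculate this for both extract and eluate.
6. Total activity is specific activity multiplied by total protein in the fraction. Percentage recovery is therefore 100 × total eluate activity / total activity loaded.
7. Removing host protein raises activity per milligram, so eluate specific activity divided by extract specific activity gives the purification factor.

He should report these values with the assay temperature and pH, describing them as dye-driven activity, since they do not establish activity with ferredoxin. Nothing here calls for a different lysis method.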